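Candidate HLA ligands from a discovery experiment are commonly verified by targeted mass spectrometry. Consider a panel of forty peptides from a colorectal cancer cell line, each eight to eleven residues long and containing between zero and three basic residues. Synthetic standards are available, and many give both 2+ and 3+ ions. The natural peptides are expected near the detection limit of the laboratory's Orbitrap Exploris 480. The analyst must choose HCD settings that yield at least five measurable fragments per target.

Begin by comparing each precursor's charge with its total of Arg, Lys and His, excluding the N-terminal amine. If the charge is greater, the precursor is overcharged. Such ions are often the most intense and should remain candidates.

For a short, overcharged 3+ ion, the first estimate of normalized collision energy (NCE) should be in the mid-teens, about half the default of 30. Precursors that are not overcharged start at 26 to 30, so two charge states of one peptide can lie ten units apart. The likely cause is a proton that no basic side chain holds, which promotes backbone cleavage.

A compromise in the low twenties is the common error. Several specific fragments can already be abundant in the mid-teens, so needing five is no reason to go higher. Neither is residual precursor, since the energy that removes it can also destroy long fragments.

Determine the final values as follows:

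1. Infuse the standards in pools with no shared isolation windows.
2. Acquire each charge state at NCE 4 to 42 in increments of 2, with five scans per value in randomized order.
3. Retain fragments of at least three residues, and remove precursor-derived ions.
4. Average the scans and rank the fragments at each energy. Select the NCE giving the highest absolute intensity at rank five, and verify a decline on both sides.
5. Divide this intensity by the rank-five intensity at NCE 30. The benefit is clear if the ratio is at least 1.5 and a one-sided Welch's test gives p below 0.05.
6. Establish the dominant charge state by LC-MS, and acquire reference spectra at the selected energy.

Tune overcharged precursors first, since most benefit, although some others do too. The ten-unit gap is only loosely established and cannot replace the sweep. Values must be remeasured on other instruments, and individual tuning does not transfer to wide-window DIA, where many precursors share one setting.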